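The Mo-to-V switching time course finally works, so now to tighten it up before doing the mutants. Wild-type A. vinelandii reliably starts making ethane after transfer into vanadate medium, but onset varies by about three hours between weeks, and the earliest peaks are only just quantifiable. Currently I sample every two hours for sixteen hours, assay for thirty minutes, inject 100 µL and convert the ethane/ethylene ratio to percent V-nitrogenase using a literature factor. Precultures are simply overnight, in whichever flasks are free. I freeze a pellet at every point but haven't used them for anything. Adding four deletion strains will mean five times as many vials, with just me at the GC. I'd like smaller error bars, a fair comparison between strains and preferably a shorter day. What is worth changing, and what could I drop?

Standardise the precultures first, because variable stored molybdenum is the likeliest cause of your shifting onset. Use dedicated flasks and fixed molybdate, say 1 µM, and harvest at OD600 around 0.5. Wash twice in Mo-free medium and start at a fixed OD in acid-washed flasks. Plot against doublings as well as hours, so slow growth doesn't masquerade as slow switching.

For the early peaks, try 250 to 500 µL injections, checking that ethane stays resolved and ethylene stays on scale. Keep the thirty-minute assay, since longer ones blur onset. Drop the conversion to percent V-nitrogenase and report both rates and their ratio, because the factor depends on assay conditions and may not hold in mutants. Once thoroughly Mo-depleted in vanadate medium, even a strain lacking vnfDGK and anfDGK can give a wild-type ratio, possibly because NifDK accepts the vanadium cofactor, so check by blot before attributing ethane to V-nitrogenase.

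After one wild-type pilot, cut to six points: zero, four around onset and one late. If nothing happens in the first eight hours, transfer in the evening and sample the next day, after checking that no mutant switches earlier. Keep a following-morning sample for slow mutants. Run wild type plus two mutants per session, aiming for three independent runs per mutant with single vials, and compare each with that day's wild type. Time to half-maximal ratio will be steadier than first detection.

Keep pellets only at zero, mid-switch and the end, for later Vnf and NifDK blots or RT-qPCR. Finally, storing headspace in evacuated Exetainers, with standards treated identically, moves the GC work to another day.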